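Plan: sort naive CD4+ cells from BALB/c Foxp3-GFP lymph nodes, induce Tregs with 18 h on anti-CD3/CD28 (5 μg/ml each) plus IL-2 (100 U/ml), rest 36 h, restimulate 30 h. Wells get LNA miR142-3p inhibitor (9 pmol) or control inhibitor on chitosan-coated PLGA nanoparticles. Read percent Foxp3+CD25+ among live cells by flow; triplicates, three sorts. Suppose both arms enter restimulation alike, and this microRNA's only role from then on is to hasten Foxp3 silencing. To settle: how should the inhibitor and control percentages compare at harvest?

The obvious expectation is a higher percentage of Foxp3+CD25+ cells with the inhibitor. Both arms start restimulation alike, the microRNA hastens Foxp3 silencing, and blocking it should leave more cells positive at harvest.

Timing is the main thing that could undo this. If almost no cells lost Foxp3 within 30 h, or almost all did in both arms, different silencing rates would give similar percentages. However, Tregs induced by a short stimulation and rest, without added TGF-β, have unstable Foxp3 expression, and renewed strong receptor stimulation favours its loss. Thirty hours should catch that decline in progress. GFP can linger after transcription stops, so a reporter readout may lag and narrow the gap, but it would not reverse it.

The inhibitor also has to remain active through restimulation. LNA oligonucleotides resist nucleases and generally act for days, so dilution over a few divisions should at most weaken the effect. CD25 will be high on most restimulated cells in both arms, leaving Foxp3 to determine the gate.

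The expectation therefore holds. Both arms will probably fall from their shared starting percentage, with the control falling further, so the inhibitor wells should have the higher percentage of Foxp3+CD25+ cells at harvest. The size of the gap cannot be predicted from these details. Average the triplicates and compare the arms as pairs across the three sorts.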